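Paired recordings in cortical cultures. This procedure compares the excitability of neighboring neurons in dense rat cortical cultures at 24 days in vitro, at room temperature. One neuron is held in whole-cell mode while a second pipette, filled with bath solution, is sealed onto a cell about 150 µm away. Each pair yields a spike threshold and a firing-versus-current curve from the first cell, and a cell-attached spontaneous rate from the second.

1. Start a timer at the seal, and restart it after any further approach. Approaching and sealing mechanically trigger a calcium wave that leaves responding neighbors more excitable for minutes, even with bath solution in the pipette.
2. Wait 10 minutes, and never less than 5. Input resistance stays unchanged throughout, so it cannot signal recovery.
3. Only then log cell-attached spikes, followed by current steps. Earlier steps can understate threshold and overstate firing. For the sealed cell itself, waiting is a precaution, so confirm that its rate is steady from minute to minute.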